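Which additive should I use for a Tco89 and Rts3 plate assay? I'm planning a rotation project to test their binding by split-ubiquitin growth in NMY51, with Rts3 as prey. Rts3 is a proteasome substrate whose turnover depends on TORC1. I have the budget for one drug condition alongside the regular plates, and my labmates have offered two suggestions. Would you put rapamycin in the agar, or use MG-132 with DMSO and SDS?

Use MG-132 with DMSO and SDS. This pair gives a signal on plates containing that mixture, whereas your regular plates alone would lead you to call it negative. The likely reason is that Rts3 is degraded too quickly on ordinary medium, although the mixture might instead help by stabilizing the bait or the released transcription factor.

Rapamycin does protect Rts3 when starved cultures are refed. You can't assume the same benefit on agar, however, and inhibiting TORC1 risks suppressing the very growth you are scoring.

Here is how to set it up.

1. Pour selective and growth-control SD plates containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS. Count the DMSO from your inhibitor stock toward the total. Don't drop the SDS or adjust anything yet, because the gain in signal belongs to the combination.
2. Pour a matching set with only DMSO and SDS, and another with no additions. Neither needs a second drug.
3. Spot equal amounts of cells carrying Tco89 with Rts3, and Tco89 with your control preys, on every set. Be sure to include a negative control prey.
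4. Score after three days at 30°C, checking that all strains grow on the growth-control plates.
5. Immunoblot bait and prey from each condition.

You are looking for growth that is specific to the pair, appears only with the full mixture, and comes with a higher Rts3 level. Together, those findings support masking by degradation.

If DMSO and SDS alone produce a signal that plain plates lack, look to those additives. If the negative control grows under selection, you have background. If Rts3 fails to rise, a signal suggests a different drug effect, and an empty spot is uninformative.

Spend the budget on MG-132, and run the full comparison before you score the pair.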